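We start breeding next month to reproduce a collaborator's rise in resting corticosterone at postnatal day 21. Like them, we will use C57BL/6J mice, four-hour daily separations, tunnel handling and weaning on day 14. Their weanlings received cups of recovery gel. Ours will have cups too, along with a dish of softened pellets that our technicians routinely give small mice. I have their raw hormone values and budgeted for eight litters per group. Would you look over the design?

Those pellets could remove much of the rise. Incomplete recovery gel alone tends to lower weight and raise corticosterone, plausibly through malnutrition. Adding chow weakens the effect, and chow alone leaves values near normal, so their data cannot justify your eight litters.

1. To replicate, match their gel formulation, amount, feeding window and chow access. Check the composition sheet, and describe a gel-only model as combined separation and nutritional stress.

2. Agree on humane endpoints for failure to grow, and log rescue pellets as a treatment change.

3. Evidence on diet is limited, so pilot both regimens against normally reared controls, with several litters each. Add unseparated, early-weaned pups on the same diet to isolate separation.

4. Budget about 16 × (SD/difference)² litters per group for 80% power at two-sided α = 0.05, using litter means from your chosen diet. If the difference is near zero, reconsider the diet or outcome.

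5. Plot corticosterone against weight within diet and sex. A rise confined to light pups suggests a nutritional contribution.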